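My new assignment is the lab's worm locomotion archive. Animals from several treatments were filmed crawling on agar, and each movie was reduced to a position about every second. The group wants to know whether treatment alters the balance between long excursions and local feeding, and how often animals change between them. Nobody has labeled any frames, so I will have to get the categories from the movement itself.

First I'll put Student's t emissions into a hidden Markov model, because that does most to keep bouts intact. Under Gaussians, even on a log-like scale, a stray measurement can overwhelm the cost of switching, and I would be counting glitches as decisions.

With two continuous features, my density is proportional to |S|^(−1/2)(1+q/5)^(−3.5), where S is three fifths of the covariance and q is the squared Mahalanobis distance from the state mean under S. I'll multiply by the state's reversal probability when v₁·v₂ < 0, and by its complement otherwise. That spares me turning angles, which mean little near standstill.

The features are speed and acceleration, whose coupling signals dwelling. Acceleration uses the velocity difference, or the sum at reversals. Both get asinh(value/noise), calibrated on an immobilized worm.

I'll split one fitted state by speed and iterate forward-backward with weighted moments, keeping a common covariance and switching fixed at Δt/τ, with τ = 86,400 s. Only the last pass runs unconstrained.

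Evidence for the Gaussian failure is qualitative and from one setup, so I'll check both versions against our movies. Shuffling time should nearly abolish switching, and I'll try other τ values before quoting rates.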